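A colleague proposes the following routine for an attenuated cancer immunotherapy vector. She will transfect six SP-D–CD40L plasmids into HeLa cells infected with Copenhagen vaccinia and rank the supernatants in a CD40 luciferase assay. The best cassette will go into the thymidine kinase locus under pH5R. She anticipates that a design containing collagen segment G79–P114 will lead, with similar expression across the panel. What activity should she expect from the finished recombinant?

She should expect much less active supernatant than a collagen-free linker virus would give. Designs with this 12-repeat segment do lead the plasmid screen, but as recombinants in this system they yield less protein and the order reverses. Why the yield falls is unsettled. Similar expression after transfection offers no protection, and with only one virus she would never see what she had missed.

The plan needs a second recombinant, built alongside the first with the same promoter and locus. Its insert should join a signal peptide, human SP-D A21–S45 and D223–E252, a 12-residue glycine–serine linker and the CD40L ectodomain, in that order. This sidesteps the low yield without repairing the collagen design.

She should then infect identically seeded HeLa cultures with each virus at a multiplicity of infection of 0.1. At 48 hours, she should titrate the supernatants in the luciferase assay and immunoblot them for secreted fusion. I would approve the plan with that addition, and advance the recombinant that delivers more activity.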